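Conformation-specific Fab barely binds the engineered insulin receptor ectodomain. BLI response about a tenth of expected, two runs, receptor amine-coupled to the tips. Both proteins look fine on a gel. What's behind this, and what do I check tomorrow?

Amine coupling is the likeliest culprit. It usually exposes the receptor to pH 4 to 5, then attaches it through random lysines, which can distort or hide a conformational epitope. Acid regeneration adds to the damage, and a gel of the stock would show none of this.

Tomorrow, capture the receptor through a tag at neutral pH, using fresh tips and HEPES saline with 0.1% BSA and 0.02% Tween 20. Load to about 1 nm and titrate Fab from roughly 1 nM to 1 µM, with buffer-only and unloaded-tip references. Run an amine-coupled tip alongside, plus the parent ectodomain and another conformation-sensitive antibody if available. If the receptor is untagged, capture the Fab on anti-CH1 tips instead, remembering that the dimeric receptor will exaggerate affinity through avidity. Restored binding in either format points to the coupling.

Check the old loading traces first, too. Poor loading gives a small signal with otherwise normal kinetics, and Tris or glycine in the receptor stock competes with coupling. A Fab is also only about a seventh of the glycosylated dimer's mass, so make sure your expected response allows for that.

If gentle capture doesn't help, the receptor may be in the wrong state. Repeat with and without about 1 µM insulin, keeping it in the baseline, association and dissociation wells. A Fab against the activated state may need insulin, while one against the apo state may lose binding. If the parent binds and your construct fails under both conditions, the engineering has probably altered the epitope or favored another conformation. Map your changes against the epitope, check the A versus B isoform, and revert the nearest changes first.

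If even the parent fails, suspect the Fab and try a fresh batch. The fallback that avoids surfaces altogether is analytical SEC with a few micromolar receptor and a twofold excess of Fab per site. Look for Fab in the receptor fractions by gel, since the peak shift may be small.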